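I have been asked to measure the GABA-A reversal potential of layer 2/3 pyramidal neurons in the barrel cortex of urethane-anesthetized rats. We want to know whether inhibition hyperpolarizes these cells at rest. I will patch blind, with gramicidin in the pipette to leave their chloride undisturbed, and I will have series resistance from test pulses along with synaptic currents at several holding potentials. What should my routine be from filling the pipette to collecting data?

My main decision is how long to give each seal. Slice habit says 30–60 minutes. But in layer 2/3 pyramidal neurons of living mouse visual cortex, successful patches made with fresh, warm, concentrated gramicidin reach roughly 50 MΩ within 10 minutes. Experience there suggests that those still above 100 MΩ don't become usable, so waiting probably wastes 20–50 minutes per failure. Slow patches may simply get abandoned or lost first, though, and the timing isn't established for rats. I'll treat it as a starting rule to check.

Just before recording, I'll warm the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin A from a 4 mg/mL DMSO stock to reach 80 μg/mL. I'll vortex for 40 seconds, sonicate for 20 seconds, and back-fill.

At gigaseal, I'll start a timer. Once series resistance stabilizes below 100 MΩ, I can record. If it is under that value at 10 minutes but still dropping, I'll let it settle. If it is over, I'll change pipettes.

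A quick drop alone won't make me assume rupture. The sign of that is a sudden, lasting shift of the reversal potential toward 0 mV as pipette chloride enters. Intact mouse cells sit near −80 mV under urethane, which is only a guide for my rats.

I'll log every attempt and remake the solution if most seals fail to perforate. Once a mix gives fast patches, I'll use spare approved session time to follow about ten slow ones for up to an hour, counting lost or ruptured patches as failures. That can expose only a large benefit from waiting. If waiting yields more usable cells per hour than restarting, I'll extend the limit. Otherwise, each seal gets 10 minutes.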